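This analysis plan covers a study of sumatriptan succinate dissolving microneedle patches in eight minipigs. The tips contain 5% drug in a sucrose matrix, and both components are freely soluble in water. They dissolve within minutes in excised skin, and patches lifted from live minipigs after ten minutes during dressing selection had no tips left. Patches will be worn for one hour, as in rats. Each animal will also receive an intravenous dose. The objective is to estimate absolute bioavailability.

Plasma profiles arise from drug that the tips release before the patch comes off. Tips consisting mainly of poorly soluble drug can need days in living minipigs, making rodent wear times unreliable. These tips are freely soluble and disappear within minutes in the live animal, so the one-hour application stands without additional arms. We will calculate the area under each plasma curve (AUC) by the trapezoidal rule. Bioavailability will be (patch AUC / loaded dose) / (intravenous AUC / intravenous dose), reported per animal and as a geometric mean with its confidence interval.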